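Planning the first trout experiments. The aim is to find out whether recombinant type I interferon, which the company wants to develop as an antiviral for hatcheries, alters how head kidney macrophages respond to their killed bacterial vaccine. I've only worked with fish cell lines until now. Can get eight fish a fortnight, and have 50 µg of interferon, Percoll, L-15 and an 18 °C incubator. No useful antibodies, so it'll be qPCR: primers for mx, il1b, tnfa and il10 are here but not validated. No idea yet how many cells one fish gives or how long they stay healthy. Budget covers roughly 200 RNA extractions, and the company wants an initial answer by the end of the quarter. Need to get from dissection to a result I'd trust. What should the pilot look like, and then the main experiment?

I'd spend one batch of fish and about 50 extractions on a pilot, then two batches on a main experiment in which every fish supplies all treatments.

1. Establish the culture with four fish. Bleed them, press the head kidney through 100 µm mesh into cold L-15 with heparin (10 U/mL), 2% FBS and antibiotics, and spin over 34/51% Percoll at 400 g for 30 minutes without the brake. Wash and count the interface cells, expecting roughly tens of millions from a fish of a few hundred grams.
2. Seed about 2 million cells per well in 24-well plates with 0.1% FBS at 18 °C. Wash off nonadherent cells after three hours or overnight, then switch to 5% FBS. Check viability and morphology on days one, three and five, and confirm that one well yields enough RNA.
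3. Using three of those fish, test interferon at 0, 10, 100 and 1,000 ng/mL overnight. Separately, test vaccine at about 0, 1 and 10 bacteria per cell for 4 and 24 hours. That takes 30 extractions. Choose the lowest interferon dose giving strong mx induction and a submaximal vaccine dose, so that changes in either direction show.
4. Validate primers on pooled stimulated cDNA, looking for 90 to 110% efficiency, single melt peaks and clean no-RT controls. Order two reference gene assays now, such as ef1a and actb.
5. For the main experiment, use six fish from each of two batches. Pretreat overnight with interferon or vehicle for a fixed interval, add vaccine or medium without washing, and harvest at 4 and 24 hours. That takes 96 extractions. If cells are scarce, drop a time point rather than pooling fish.
6. In parallel wells, add interferon at the moment you add vaccine or medium. In infected mouse macrophages, IFN-β can lower TNF when it arrives with the bacteria but raise it when given 8 to 12 hours earlier. Trout may differ, so check both schedules. Harvesting these wells only at the pilot's better time point adds 24 extractions, leaving about 30 for repeats.
7. Analyse ΔCt values with fish as a random effect and batch as a fixed effect. The interferon by vaccine interaction, reported separately for each schedule, answers the company's question.

Aliquot the interferon with carrier protein at −80 °C. Ask for its endotoxin level and include a heat-inactivated control in the pilot, since bacterial contaminants could mimic priming. Request vaccine without oil adjuvant, and wash out residual formalin.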